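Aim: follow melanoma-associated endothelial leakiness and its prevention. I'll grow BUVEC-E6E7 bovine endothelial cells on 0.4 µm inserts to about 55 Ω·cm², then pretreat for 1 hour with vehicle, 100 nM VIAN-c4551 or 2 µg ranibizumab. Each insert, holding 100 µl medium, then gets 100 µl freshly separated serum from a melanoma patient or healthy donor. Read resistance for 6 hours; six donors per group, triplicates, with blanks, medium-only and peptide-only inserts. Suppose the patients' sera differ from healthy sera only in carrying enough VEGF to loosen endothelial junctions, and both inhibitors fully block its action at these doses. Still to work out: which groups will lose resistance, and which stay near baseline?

The step your blanks, medium-only and peptide-only inserts cannot check is putting fresh human serum on bovine cells. Bovine endothelium carries α-Gal, against which essentially everyone has natural antibodies, and freshly separated serum retains active complement. Antibody binding should therefore trigger complement attack, causing retraction, gaps and probably lysis.

Could that be small enough to ignore? It would have to be weaker than the VEGF effect, which is unlikely at 50% serum for six hours. Bovine complement regulators are unlikely to protect against that load, and E6/E7 immortalisation should not remove the antigen. With only 55 Ω·cm² to lose, the damage could consume most of your range. Neither inhibitor blocks complement.

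I therefore expect all serum groups to lose resistance, healthy and patient alike, with or without VIAN-c4551 or ranibizumab, to an extent that varies by donor. Only the medium-only and peptide-only inserts should stay near baseline, and both drugs could falsely appear ineffective.

Heat-inactivate all sera at 56 °C for 30 minutes and confirm that VEGF activity survives, or use human endothelial cells. First compare fresh and heated healthy serum, reading resistance and cell death. Once complement injury is removed, only patient serum with vehicle should fall substantially.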